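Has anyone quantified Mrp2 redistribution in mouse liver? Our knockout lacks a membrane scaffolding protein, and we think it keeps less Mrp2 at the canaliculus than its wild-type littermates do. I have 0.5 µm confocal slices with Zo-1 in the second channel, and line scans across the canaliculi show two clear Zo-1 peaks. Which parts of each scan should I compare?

Compare Mrp2 at the junctions with the cytoplasm beside them, omitting the canalicular center. Thin slices can hit lumen or microvilli there, which probably weakens any ratio that includes it.

Pick scans with equally bright Zo-1 peaks and a deep valley. On both sides, sum Mrp2 in a 0.5 µm window centered on the peak (M), the next 0.5 µm outward (N), and a deeper 1 µm window (F). **M/(N + F)** drops with internalization. Treat mice as replicates, and confirm the drop using known retrieval, since support comes from rats.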